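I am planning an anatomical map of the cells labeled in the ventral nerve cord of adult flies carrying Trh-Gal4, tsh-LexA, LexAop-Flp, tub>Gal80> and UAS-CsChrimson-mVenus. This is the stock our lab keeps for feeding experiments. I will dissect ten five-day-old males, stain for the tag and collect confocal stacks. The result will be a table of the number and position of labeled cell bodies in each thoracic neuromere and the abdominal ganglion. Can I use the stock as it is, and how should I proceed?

Yes, the stock suits this job. It causes trouble when someone assigns a behavior to the ventral nerve cord (VNC), because it also labels a few brain cells. These are posterior lateral protocerebral (PLP) neurons and lateral subesophageal (SEL) neurons, the latter positioned much like sugar-responsive cells. The longer sips that activation produces in starved flies must therefore be credited to the VNC, SEL and PLP cells together until they are tested apart.

Your table contains only cell bodies located in the cord. A cell body in the brain cannot enter that count, so ordinary mapping is all you need.

1. Rear the males under the same conditions, and collect a few siblings lacking the tagged effector to show background staining.

2. Dissect and fix each cord, keeping the abdominal tip intact. Exclude torn specimens before looking at their labeling.

3. Stain with an anti-GFP antibody, which recognizes mVenus, and add a neuropil counterstain such as nc82 for landmarks. Process the siblings alongside.

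4. Mount the cords in a consistent orientation. Image their full depth at identical settings, with steps fine enough that each cell body appears in several sections.

5. Define the neuromere boundaries from the counterstain, and decide beforehand how to assign cells that lie on a border.

6. Mark each cell body while moving through the stack, since a flattened projection can merge neighbors. Count only cell bodies that stand above the sibling background, and leave out fibers and their swellings.

7. Record the neuromere, side and depth of each cell. Report the counts for each fly, with the median and range for each region.

Title the table "VNC cell bodies labeled by the Trh/tsh intersection," and go ahead with the stock unchanged.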